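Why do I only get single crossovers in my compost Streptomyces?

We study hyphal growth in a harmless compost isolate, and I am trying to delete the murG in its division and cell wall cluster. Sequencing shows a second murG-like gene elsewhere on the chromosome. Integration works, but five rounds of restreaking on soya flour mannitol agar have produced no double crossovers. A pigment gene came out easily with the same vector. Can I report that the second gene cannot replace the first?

A knockout screen reports which mutants can become established on your plates, and that can exclude mutants able to grow there afterwards. In the related Kitasatospora viridifaciens, MglA can replace MurG, yet recovering the deletion calls for high-sucrose medium. Once recovered, the mutant grows normally on routine agar. Your pigment control shows only that the vector works.

Restreak your integrants at 30°C on LPMA, a soft medium with 20% sucrose, magnesium and horse serum, alongside your usual agar. Allow one to two weeks. Keep that arm on LPMA throughout the search for marker-resistant, backbone-sensitive colonies, because the gene is lost at the second crossover. Use sensitive PCR to rule out intact copies among the multiple chromosomes. Then transfer promptly to routine agar, before wall-free variants are selected, and compare hyphal growth of independent mutants with the parent.

This rests on qualitative evidence for one gene in one species, and your paired plates will test whether it carries over. If your second gene makes no functional substitute, sucrose will not deliver a walled mutant.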